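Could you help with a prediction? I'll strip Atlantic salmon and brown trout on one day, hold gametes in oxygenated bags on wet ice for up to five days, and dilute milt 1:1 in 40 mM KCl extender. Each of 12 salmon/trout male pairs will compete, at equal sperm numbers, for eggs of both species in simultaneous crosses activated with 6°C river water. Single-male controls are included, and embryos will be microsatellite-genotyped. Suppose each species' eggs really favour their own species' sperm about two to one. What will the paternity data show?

The straightforward expectation is that paternity will switch with the egg species. Salmon males should sire about two thirds of the embryos from salmon eggs, and trout males about two thirds of those from trout eggs, with the remainder being hybrids.

The thing that might disturb this is five days of storage, since milt gradually loses fertility and some males' samples decline faster than others. Your conditions are well suited to limiting that. Salmonid milt generally keeps for several days when cold and oxygenated, and 40 mM potassium holds the sperm immotile until river water dilutes it at activation. Both species are also stripped on the same day, so the competitors in each cross have been stored equally long.

More importantly, each pair of milt samples is tested on both kinds of eggs simultaneously. A sample that has aged badly will be handicapped on both, so storage could shift overall success towards one male, but would not make the advantage follow the egg species. For illustration, suppose a trout male's sperm became only half as effective as his rival's. The salmon would then sire about 80% of embryos from salmon eggs and 50% from trout eggs. The odds of salmon paternity would still differ fourfold between egg types, just as they do with 67% and 33%. Hiding the preference would take near-total failure of one competitor, which is unlikely here and would be obvious in your single-male controls. Those controls also show whether hybrid and pure crosses yield embryos equally well.

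So the straightforward prediction holds. Individual pairs will scatter with male quality and the number of embryos genotyped, but across the 12 pairs you should see roughly 67% salmon paternity in salmon eggs and 33% in trout eggs, a clear advantage for each egg's own species.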